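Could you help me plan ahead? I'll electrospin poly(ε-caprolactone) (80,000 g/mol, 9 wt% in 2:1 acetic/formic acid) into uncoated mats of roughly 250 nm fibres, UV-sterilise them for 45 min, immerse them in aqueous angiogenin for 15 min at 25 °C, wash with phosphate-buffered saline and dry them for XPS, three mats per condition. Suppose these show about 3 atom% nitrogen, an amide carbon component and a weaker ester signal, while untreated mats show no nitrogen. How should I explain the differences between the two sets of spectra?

Poly(ε-caprolactone) contains only carbon, hydrogen and oxygen, and neither your solvents nor the saline supplies nitrogen. An N 1s peak near 400 eV, together with amide carbon near 288 eV, therefore points to protein.

Could soaking have changed such thin fibres enough to contribute? The polymer is hydrophobic and semicrystalline, takes up very little water, melts near 60 °C and hydrolyses over months to years. Fifteen minutes at 25 °C and a wash will not appreciably swell, fuse or degrade it, and a change in fibre shape could not create nitrogen or amide groups anyway.

XPS samples roughly the outer 5 to 10 nm, so adsorbed protein attenuates the ester signal near 289 eV from the polymer beneath. Pure protein is roughly 16 atom% nitrogen, excluding hydrogen, so your 3% suggests that protein makes up about a fifth of the sampled material.

Explain the differences as angiogenin adsorbed on the fibres and retained through washing, forming a thin or patchy layer that adds the nitrogen and amide signals and partly masks the ester.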